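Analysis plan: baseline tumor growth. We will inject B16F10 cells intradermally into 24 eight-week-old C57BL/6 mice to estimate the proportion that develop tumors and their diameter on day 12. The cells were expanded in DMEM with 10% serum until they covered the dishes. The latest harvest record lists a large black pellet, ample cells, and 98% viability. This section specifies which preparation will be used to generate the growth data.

The current culture will be replaced with a fresh thaw. Although B16F10 makes melanin, a black pellet points to overgrown, dendritic cells that give smaller or missing tumors, which would lower both estimates. Viability cannot clear the batch, because such cells still exclude trypan blue.

The replacement will be split first at 50–60% confluence and held below 80% throughout three to five passages. We will record pellet color at every spin and inject only cells that pellet gray to white and are at least 95% viable. Any culture that blackens will be discarded.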